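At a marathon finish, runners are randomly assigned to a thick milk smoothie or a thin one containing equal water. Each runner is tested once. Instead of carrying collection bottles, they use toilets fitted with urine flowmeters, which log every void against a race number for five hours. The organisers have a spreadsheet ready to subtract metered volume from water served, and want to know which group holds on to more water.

Begin with conservation of water. Intake I is either retained as R or lost as urine U, sweat and breath E, or stool of mass S and water fraction f:

R = I − U − E − fS.

The spreadsheet reports A = I − U, so A = R + E + fS. Let Δ denote the thick group's mean minus the thin group's. With similar evaporation and a common fraction,

ΔR = ΔA − fΔS.

The flowmeters therefore give the true difference only when stool losses match. Randomisation balances the runners' usual bowel habits, but cannot balance an effect of the drink itself. After prolonged exercise, concentrated milk may be malabsorbed even without known lactose intolerance. The leftover carbohydrate holds water in the bowel, which can make ΔS positive.

The apparent advantage vanishes at ΔS = ΔA/f. For a hypothetical 80 ml advantage and f = 0.80, that takes just 100 g of extra stool per runner. Anything more reverses it.

Weigh stools in both groups, include zeros in the means, and evaluate ΔR with f from 0.75 to 0.90. If its sign changes, the comparison is unresolved.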